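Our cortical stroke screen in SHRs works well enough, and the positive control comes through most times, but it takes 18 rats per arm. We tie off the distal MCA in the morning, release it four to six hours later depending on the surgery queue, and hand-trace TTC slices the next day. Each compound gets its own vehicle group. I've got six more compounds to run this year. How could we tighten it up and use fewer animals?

I would fix the release time first, then share the vehicle group. SHRs have poor collaterals, so release at two to four hours gives roughly the permanent infarct, with little left to save. By six hours, reflow itself can add injury, making next-day infarcts about half again as large. Your queue may therefore be inflating your SD. This overshoot does not appear in every lab, so plot your old vehicle volumes against occlusion time to check.

- Pilot 60 and 90 minutes against fixed four-hour, six-hour and permanent occlusions, with about six rats each. For ischemic protection, choose a duration giving a consistent but clearly submaximal infarct. For reperfusion injury, use six hours if it exceeds permanent. Confirm either with your positive control, whose effect may depend on late reflow. Shorter occlusions can be more variable, so judge by effect size relative to the SD.
- Stagger surgeries so release and dosing run by the clock. A microclip makes release easier, and laser Doppler confirms occlusion and reflow.
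- Run three compounds at a time against one concurrent vehicle group, provided vehicle, route and release time match. Fourteen rats per compound and 25 controls give about the same precision as 18 versus 18. That totals 134 rats instead of 216, before pilots and positive controls.
- Randomize within each surgery day and include day in the analysis. Keep the occlusion site, age and anesthesia consistent, and hold body temperature at 37 °C.
- Measure coded slices with one semi-automated method and correct for edema. Trying this on old images will show how much noise comes from tracing, at no cost in animals.
- Set a futility check halfway through, dropping compounds that look no better than vehicle.

Recalculate group size from the pilot, allowing for Dunnett's correction if you need formal claims, and confirm hits in a fresh cohort. Keep the positive control in each batch so you can interpret negative results.

If the queue makes timed release impossible, use permanent occlusion with early, fixed-time dosing. It is reproducible and avoids a second procedure, though it offers less room for protection and will miss drugs that act on reperfusion injury.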